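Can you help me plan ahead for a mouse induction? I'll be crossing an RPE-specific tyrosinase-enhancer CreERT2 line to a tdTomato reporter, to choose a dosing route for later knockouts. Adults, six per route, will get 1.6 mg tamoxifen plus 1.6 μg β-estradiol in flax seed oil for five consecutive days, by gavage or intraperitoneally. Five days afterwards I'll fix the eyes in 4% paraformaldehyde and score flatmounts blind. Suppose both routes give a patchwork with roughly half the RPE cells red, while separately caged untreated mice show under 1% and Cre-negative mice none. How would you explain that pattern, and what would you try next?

The controls show that the red cells need Cre and almost always need induction. Could the estradiol be doing the inducing? The ERT2 domain is mutated to respond very poorly to it, and you are giving a thousandth of the tamoxifen dose, so its direct contribution should be negligible.

Recombination is all-or-none in each cell, so a patchwork means that only some cells had enough active Cre. Either tamoxifen exposure was limiting or the transgene is expressed unevenly, as is common with enhancer-driven lines. Matching results from two routes favour uneven expression, although both could be delivering a similarly submaximal dose.

I would therefore read this as real, inducible but mosaic recombination, with neither route superior. Next, compare five with ten dosing days and stain flatmounts for CreERT2. If labelling rises, adopt the longer course. If it stays near half and the unlabelled cells have little CreERT2, the driver is the limit, so use whichever route is better tolerated and plan for mosaic knockouts or change lines.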